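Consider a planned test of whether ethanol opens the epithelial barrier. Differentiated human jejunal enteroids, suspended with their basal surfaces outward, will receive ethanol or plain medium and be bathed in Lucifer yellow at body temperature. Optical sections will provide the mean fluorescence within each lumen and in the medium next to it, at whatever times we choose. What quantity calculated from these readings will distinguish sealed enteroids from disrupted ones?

Let S be luminal intensity minus local background. Then:

Change in S = entry − escape − bleaching.

Equating brightness with damage assumes that intact enteroids have no entry term. Yet these enteroids accumulate the dye while their barrier works, by a route that remains unsettled. A high S is therefore ambiguous.

Removing the outside supply removes entry, whatever the route. Accordingly, load at 100 µM for 30 minutes at 37°C, then wash three times with dye-free, calcium-containing medium. Now:

Change in S ≈ −escape − bleaching.

Follow S at 30, 60 and 90 minutes after dye addition. A steady value means both losses are small. To show that junctions are responsible, open them in a parallel loaded sample with 2 mM EDTA for 30 minutes and look for a sharp fall.

The argument covers only bright lumens, so record their fraction. Because results vary between laboratories, run this comparison on your ethanol-free controls first. If they fill only after EDTA while kept in dye, measure exclusion. If they hold dye until EDTA, use the decline in S to detect gross ethanol damage.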